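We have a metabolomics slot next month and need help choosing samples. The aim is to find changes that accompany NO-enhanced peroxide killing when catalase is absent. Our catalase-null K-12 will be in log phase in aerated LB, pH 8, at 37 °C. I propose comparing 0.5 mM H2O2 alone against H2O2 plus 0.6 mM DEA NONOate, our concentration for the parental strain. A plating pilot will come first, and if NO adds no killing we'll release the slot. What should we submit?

Add a 0.06 mM donor arm to the pilot before deciding anything. At your peroxide concentration, that dose increases killing of catalase-null cells, whereas 0.6 mM does not. The explanation is still uncertain, but the consequence is clear: you would either cancel needlessly or profile cells that lack the response you want.

1. Check that peroxide by itself holds the viable count steady.
2. Prepare six treatments by giving no donor, 0.06 mM or 0.6 mM in a single addition, with or without peroxide. Plate replicates 45 minutes later.
3. Use the vessels and medium intended for the harvest, because NO exposure changes with gas escape and pH.
4. Accept a combination when its surviving fraction undercuts the product of the corresponding single-agent fractions by more than replicate noise.

If no combination qualifies, explore further concentrations of both reagents and other time points before giving up the booking. If your original dose qualifies in your setup, retain it. If, as expected, only 0.06 mM does, keep the slot and submit that combination with its untreated and single-agent controls.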